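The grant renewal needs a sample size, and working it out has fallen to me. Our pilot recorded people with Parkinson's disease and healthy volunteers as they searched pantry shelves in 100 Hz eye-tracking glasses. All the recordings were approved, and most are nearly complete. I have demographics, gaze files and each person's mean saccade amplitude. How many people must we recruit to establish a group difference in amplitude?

Everything rests on the pilot difference, so I need to know how much of it might come from the glasses. At this rate I get roughly five samples per saccade. Small gaps preferentially damage the long ones, and if patients have more gaps, their average shrinks. Approval doesn't rule that out, and neither does a typical loss under 1%.

Could I ignore this because tremor is part of the disease? No. If tremor jostles the glasses, I'd be budgeting to replicate a recording fault.

So I'll tabulate percent invalid during the search for everyone, run a rank-sum test between groups, and look for overlap, without which I can't adjust. Then I'll estimate the difference twice, using `amplitude ~ group + age + sex` and the same model plus continuous `percent_invalid`. Both estimates and the loss slope go in the proposal with confidence intervals.

I'll calculate recruitment under each estimate. Required numbers scale with the inverse square of the difference, so halving it would roughly quadruple enrollment. Adjustment might also strip out real effects of severity, so if the difference doesn't hold up, I'll call it unresolved and plan cautiously.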